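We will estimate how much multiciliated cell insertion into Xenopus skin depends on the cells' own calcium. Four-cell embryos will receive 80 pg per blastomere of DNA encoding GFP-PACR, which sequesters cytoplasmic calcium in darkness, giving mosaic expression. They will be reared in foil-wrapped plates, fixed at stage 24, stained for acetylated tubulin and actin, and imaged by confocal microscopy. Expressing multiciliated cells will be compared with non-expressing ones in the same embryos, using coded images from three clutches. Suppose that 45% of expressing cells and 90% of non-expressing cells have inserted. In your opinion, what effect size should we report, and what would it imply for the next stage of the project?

Let's start with what we actually see. GFP tells us which cells carry the construct, tubulin identifies multiciliated cells, and actin shows whether they have reached the surface. None of these measures calcium, so we should ask what we would see if calcium were irrelevant.

Both groups share the embryo, injection injury, stage and dark rearing, so those effects largely cancel. What remains is the burden of plasmid and foreign protein in the expressing cells. To explain our result, that burden alone would have to stop half the cells that would otherwise insert. Yet mosaic DNA expression at this sort of dose is a routine way to label these cells, and they generally insert well while carrying large fluorescent fusions. We might lose a few points among the brightest cells, but a fall from 90% to 45% is unlikely. Without a calcium effect, we would expect both groups to sit fairly near 90%.

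Could we be understating the dependence? Weakly expressing cells may buffer calcium incompletely, so the 45% that insert are not necessarily calcium-independent.

We should report a reduction of 45 percentage points, or a relative insertion rate of 0.5, at stage 24, with an interval that reflects embryo and clutch variation. The likeliest reading is that the cells' own calcium contributes substantially to timely insertion. That justifies moving on to calcium imaging and timed light-release experiments, with an expression-matched, calcium-binding-deficient PACR to confirm specificity.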